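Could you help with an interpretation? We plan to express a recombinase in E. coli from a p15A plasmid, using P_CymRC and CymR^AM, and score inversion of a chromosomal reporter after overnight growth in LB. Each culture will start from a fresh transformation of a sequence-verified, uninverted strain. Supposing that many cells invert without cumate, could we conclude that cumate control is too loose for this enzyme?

Previously flipped stock is the usual explanation, but your verified starting strain takes care of that.

Notice instead that one evolved regulator would be standing in for its whole family. A variant that is easier to trigger may also be worse at staying off, so its failings needn't be shared by its ancestor. Here, inversions permitted by CymR^AM could accumulate during overnight growth, and you could abandon cumate when a tighter version might serve.

The substitutions S110G and A171V increase leak and narrow the titration range on pBBR1, even in E. coli. On p15A I only suspect the same, since copy number may change the ranking. Restore Ser110 and Ala171 while keeping P_CymRC and the codon-optimized repressor gene, the tightest arrangement tested on pBBR1. Compare it with both the evolved and canonical circuits on p15A, including a recombinase-free control. If the substitutions are to blame, reverting them should reduce uninduced inversion, though probably not to zero.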